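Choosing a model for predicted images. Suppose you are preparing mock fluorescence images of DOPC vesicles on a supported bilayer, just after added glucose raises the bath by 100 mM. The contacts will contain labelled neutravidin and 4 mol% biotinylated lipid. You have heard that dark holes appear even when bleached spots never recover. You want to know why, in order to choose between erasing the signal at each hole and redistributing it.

The holes form as linkers move sideways out of opening blisters, which they do despite looking immobile at rest. What drives them is unproven: bond stretching is one possibility, and the bonds might travel intact or release and re-form nearby. Your choice needs only the observation that total linker fluorescence is conserved early on. In real movies, distinguish this from loss by summing background-subtracted signal over the adhered area, with bleaching corrected against an unshocked sample. For the mock images, draw dark holes and redistribute their signal into the remaining contact, keeping the total unchanged.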